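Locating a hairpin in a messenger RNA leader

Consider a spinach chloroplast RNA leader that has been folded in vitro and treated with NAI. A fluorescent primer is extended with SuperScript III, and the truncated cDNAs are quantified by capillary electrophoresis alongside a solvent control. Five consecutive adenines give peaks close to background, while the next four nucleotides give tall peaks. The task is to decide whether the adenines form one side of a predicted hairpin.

Interpretation depends on how the adducts were detected. When TGIRT-III reports NAI adducts as mutations, even unpaired adenines can give little signal. This experiment, however, measures reverse-transcription stops, and flexible adenines normally give strong NAI signals in such assays. The standard analysis therefore applies. Correct for signal decay, subtract the scaled control, and normalize all bases on one scale. Then fold the RNA with the adenine constraints retained. The five weak peaks support a paired segment, and the adjacent tall peaks are consistent with its loop.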